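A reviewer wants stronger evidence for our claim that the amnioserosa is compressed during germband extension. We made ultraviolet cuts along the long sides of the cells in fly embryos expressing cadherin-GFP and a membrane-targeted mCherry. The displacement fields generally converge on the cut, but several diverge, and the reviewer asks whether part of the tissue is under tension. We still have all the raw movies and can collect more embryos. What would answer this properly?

Most people would first add more cuts and map where the divergent ones fall. That would preserve the ambiguity, because neither of your labels shows nuclear damage directly. These cells overlap, their nuclei often sit under junctions, and hitting one is associated with divergence that looks like tension.

Replace the membrane label with a red histone. Collect two groups at identical laser settings, one aimed at junctions above nuclei and one at junctions clear of them. Select each site from a fresh stack, counting adjacent cells' nuclei too, with a margin based on damage in trial shots. Take another stack afterwards and score nuclear injury from coded files. Then cross-tabulate injury and direction, giving speeds and inward fractions for each embryo.

If divergence accompanies only nuclear hits, base your conclusion on the spared group and show the hits separately. If it persists without hits, the reviewer may be right. The association has no established mechanism or precise frequency, so your own comparison matters.

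In your response, retain the original divergent movies and say that they are unexplained and could be artefacts.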